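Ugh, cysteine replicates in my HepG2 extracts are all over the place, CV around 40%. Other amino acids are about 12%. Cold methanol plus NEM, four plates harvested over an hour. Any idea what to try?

My first suspect is the hour-long harvest. Cysteine turns over quickly and oxidises easily, so differences in bench time, washing or delay before NEM affect it far more than other amino acids. Their 12% CV argues against cell number or injection being the main problem.

Plot your existing values by plate and harvest order, then by injection order. Steps between plates point to harvesting, injection drift suggests adduct instability, and scatter within plates suggests uneven washing or trapping.

Next time, stagger a medium change so each plate gets the same two hours before harvest. Take out one plate at a time, rinse once for under ten seconds and immediately add cold 80% methanol already containing NEM. Spread conditions across plates.

Incomplete trapping is next likeliest. Use fresh NEM at 10 to 25 mM, buffer near pH 7 and give every sample 30 minutes on ice, adding any acid afterwards. Leftover underivatised glutathione is a handy warning sign.

Finally, inject one pooled extract six times across the run. If that scatters too, check signal strength and integration, since cysteine-NEM can give two peaks and rearranges on standing. Keep vials at 4 °C and add labelled cysteine-NEM at extraction to correct for losses.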